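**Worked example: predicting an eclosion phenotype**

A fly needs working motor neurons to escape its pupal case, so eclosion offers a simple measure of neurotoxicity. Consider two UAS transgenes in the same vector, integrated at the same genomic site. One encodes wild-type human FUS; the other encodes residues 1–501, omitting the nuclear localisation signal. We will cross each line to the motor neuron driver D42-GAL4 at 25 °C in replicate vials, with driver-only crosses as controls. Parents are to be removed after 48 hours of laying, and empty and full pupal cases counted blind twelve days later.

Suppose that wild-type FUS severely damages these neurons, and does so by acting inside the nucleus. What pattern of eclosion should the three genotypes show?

Development takes about ten days at 25 °C. At counting, the progeny are twelve to fourteen days old, so nearly all healthy flies will have emerged, and full cases will mostly represent failures.

Wild-type FUS enters the nucleus and damages the motor neurons, leaving adults that form but cannot struggle free. FUS 1–501 stays largely in the cytoplasm, away from the supposed site of harm.

Might the truncated line simply make less protein? For dose alone to abolish severe toxicity, the shortfall would need to be substantial. The shared vector, insertion site and driver should match transcription, and losing the last 25 residues leaves the folded domains intact, so there is little reason to expect that. A modest shortfall would only push eclosion in the direction already predicted.

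We therefore expect **driver-only controls to leave almost all cases empty, wild-type FUS to leave mostly full cases, and FUS 1–501 to eclose at or near the control rate.**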